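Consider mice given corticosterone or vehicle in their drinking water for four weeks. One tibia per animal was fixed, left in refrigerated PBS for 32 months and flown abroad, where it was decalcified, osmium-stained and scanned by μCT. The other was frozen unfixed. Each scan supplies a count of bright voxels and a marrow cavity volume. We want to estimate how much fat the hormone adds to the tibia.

Start with what is counted. At one threshold inside the cavity, fat volume equals voxel count × voxel volume. Let P be the original fat between the growth plate and the tibia-fibula junction, and D the fat below.

After prolonged storage and air travel, the proximal wall may rupture and release a fraction f of P. The scan then gives (1 − f)P proximally, D distally and (1 − f)P + D in total. Three consequences follow.

First, the distal reading does not contain f, so it cannot certify a bone. Second, proximal cavity volume M is unchanged, so the percentage 100(1 − f)P/M carries the same bias. Third, group differences are distorted. If treatment doubled P but treated bones lost half, the effect would vanish. Losses concentrated in controls could instead manufacture one.

A low reading cannot distinguish small P from large f, and no established factor recovers the loss. We must therefore identify bones with f = 0 from their anatomy.

1. Gather storage, transport and batch details.
2. View all cross-sections blinded, with the dim cortex visible. Seek a proximal split accompanied by missing or extruded marrow, discounting vascular canals and mere faint staining.
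3. Assign intact or ruptured status before interpolation smooths over openings, then measure both regions.
4. Cross-tabulate status against treatment, sex and handling to expose unequal losses.
5. Test the model within sex and treatment. It predicts that ruptured bones fall short proximally and overall, but not distally.
6. Estimate proximal and total effects from intact bones. Include undamaged distal regions if the prediction holds, report regional sample sizes and plot ruptured bones separately.
7. Because (1 − f)P cannot exceed P, treat proximal and total values from wholly ruptured groups as lower bounds, and null results as inconclusive.
8. Measure Adipoq and Fabp4 expression in the frozen tibiae as an approximate independent check.

The link to storage and flight rests on limited evidence, so classify each bone by its images.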